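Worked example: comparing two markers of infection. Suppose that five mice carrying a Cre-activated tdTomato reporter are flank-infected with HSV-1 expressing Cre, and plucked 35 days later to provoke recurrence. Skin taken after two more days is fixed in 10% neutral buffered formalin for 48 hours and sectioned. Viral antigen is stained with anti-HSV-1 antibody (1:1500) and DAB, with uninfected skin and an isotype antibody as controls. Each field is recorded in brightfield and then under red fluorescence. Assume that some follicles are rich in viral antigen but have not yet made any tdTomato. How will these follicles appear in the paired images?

These follicles will be brown in brightfield and dark in the red channel, apart from ordinary tissue background.

The brown colour appears because peroxidase linked to the bound antibody converts DAB into an insoluble deposit wherever viral antigen is present. Red fluorescence depends on a separate sequence of events: Cre must excise the stop cassette, and the cell must then make tdTomato and allow it to mature. These follicles have not yet made any.

Could the brown deposit itself glow red and imitate the reporter? To do so, it would have to emit appreciable light under the green excitation used for tdTomato. Oxidised DAB absorbs broadly across the visible spectrum and is essentially non-fluorescent under these conditions, so it dims the fluorescence around it. Heavily stained cells may therefore look even darker than their neighbours. Any glow from hair shafts or fixed tissue will also be present in the uninfected control.

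The paired images will correctly show these follicles as antigen-positive and tdTomato-negative.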